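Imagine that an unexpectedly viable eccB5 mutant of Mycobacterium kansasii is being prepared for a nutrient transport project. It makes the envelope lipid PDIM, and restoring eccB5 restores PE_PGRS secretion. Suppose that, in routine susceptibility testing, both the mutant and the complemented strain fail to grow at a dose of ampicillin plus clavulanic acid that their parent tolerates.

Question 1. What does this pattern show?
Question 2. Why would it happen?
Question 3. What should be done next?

Answer 1. Secretion comes back, but drug tolerance does not. The added gene therefore works, and the remaining hypersensitivity should be treated as a background defect. Finding PDIM does not exclude one. The pattern is known from limited evidence in M. tuberculosis transposon mutants, so it needs confirming in this species.

Answer 2. The cause is unknown. Recovering mutants in essential genes favors suppressors, and in M. marinum a permeabilized envelope permits otherwise lethal ESX-5 deletions. That makes an outer membrane leak plausible, but changes in beta-lactamase activity or peptidoglycan could look the same.

Answer 3. Spot undiluted, 10-fold and 100-fold diluted cultures of all three strains together on triplicate plates, with and without both drugs. Use a dose that spares the parent and inhibits a known leaky control. If the transport conclusions depend on a leak, test ethidium bromide uptake, where an increase over the parent supports one and a normal result settles nothing. If the pattern repeats, sequence or rebuild the mutant, and until then assign to eccB5 only what complementation reverses.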